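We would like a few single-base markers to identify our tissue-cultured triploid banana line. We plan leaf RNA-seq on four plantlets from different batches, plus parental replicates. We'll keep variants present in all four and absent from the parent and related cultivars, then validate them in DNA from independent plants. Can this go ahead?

Your filter gives every replicate a veto, and rules that strict lose real cases that appear inconsistently. This does harm when those cases are among the things sought. In a deletion survey they would be, since plantlets can be chimeric or differ in their deletions, and even the prevailing one can be erased. Such surveys need sample-by-sample comparison with the parent, then genotyping across many plants and tissues.

You, however, want identification markers. A variant missing from some plantlets would identify the line unreliably, so rejecting it is exactly what the filter is for. Please proceed as written. Submit the four plantlets from separate batches, require agreement among them all, and validate the surviving markers in independent plants.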